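In vitro transcription across a plasmid's replication origin can give an extra, shorter RNA. Watch for this when you need RNA of one defined length, especially if you use plasmid backbone for extra length. With T7 polymerase at 37 °C, a pJET1.2 derivative linearized beyond the origin gives both run-off RNA and a shorter RNA ending inside the origin, which makes up roughly half of the transcripts. Assuming that a template without an annotated terminator gives only run-off RNA would leave you treating a mixture as one species.

The short RNA ends there because of the DNA in the origin region: move that region farther from the promoter and the endpoint moves with it. One possible explanation is that a terminator-like sequence releases the polymerase. Cleavage of the RNA at that site is a less likely alternative. Keeping the origin out of the transcribed region avoids the site either way.

1. Follow the map from the promoter in the direction of transcription. If your RNA fits before the origin, end the template there with a restriction cut or reverse primer, using the origin's near edge as a cautious boundary.
2. If your design crosses the origin, cut separate samples just before it and at two sites beyond it. Transcribe them side by side and compare the DNase-treated RNA on a denaturing gel. Suspect the origin if both longer templates give the same short band, its size places the end within the origin, and the early cut replaces it with a slightly shorter run-off band.
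3. If the origin is responsible and you need the length, first try adding enough insert DNA to end the template before the origin, or switching to an origin-free template. Check that RNA too, since new DNA may contain its own stops. If redesign is impossible, gel-purify the full-length RNA.

T7 transcripts also end in the origin on at least one other plasmid, and on the relaxed circular form of the pJET1.2 derivative. Bacterial RNA polymerases can terminate in replication origins too. Don't assume that the effect or its size carries over to the opposite orientation, other origin families, other phage polymerases or different reaction conditions.

A fully cut or PCR template that ends before the origin needs no redesign for this problem, even if the origin lies elsewhere on the same DNA. A template that crosses it but gives only run-off RNA under your conditions also needs no change. So when length matters, end the template before the origin where you can, and otherwise check for the short product before relying on the RNA.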